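# Raising plasmid expression in primary vascular cells with MRT67307

When lipofection of primary endothelial cells gives little protein, the natural response is to improve delivery. Yet a drug left on after the complexes are removed makes a large difference. In human aortic endothelial cells in complete EGM-2, Lipofectamine 3000 with a CMV-driven plasmid gives barely any overexpression, and the TBK1/IKKε inhibitor MRT67307 raises transgene protein four- to fivefold. Pretreatment alone, or treatment only during the 4-hour transfection, gives no gain.

The drug may relieve suppression of the transgene by cGAS–STING DNA sensing, but that isn't established, and it could instead act on another target, such as autophagy. Don't assume that a selective STING inhibitor will substitute.

For endothelial cells, add 5 µM MRT67307 just before the complexes. Rinse at 4 hours and add complete medium **again containing 5 µM MRT67307**. Wash the drug out at about 24 hours and assay at 48 hours. Expression persists through the washout, and longer treatment adds nothing. Overnight exposure to complexes kills these cells even with the drug, though this is less certain.

Start with 2.5 µg DNA per million cells, or 0.2 µg for about 80,000 cells in one well of a 12-well plate. This is not a ceiling. Twice as much DNA gives no reliable gain in cells seeded the day before, but roughly doubles expression in cells seeded more sparsely and grown for two days.

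For human or rat aortic smooth muscle cells, use 2–5 µM MRT67307 or BX795, as either raises expression. Seeding 15,000 cells/cm² and leaving complexes on overnight works, with 0.2–0.4 µg DNA per well of a 12-well plate. In endothelial cells, BX795 alone is inconsistent, and adding 1 µM BX795 to MRT67307 lowers expression.

The gain is in total protein, so don't assume that most cells are transfected. Benefit isn't established for HUVECs, other primary cells, other promoters or delivery methods, expression beyond 48 hours, or use in vivo. Expressed eNOS is still phosphorylated in response to VEGF, and the drug stops aiding new transfections once removed, but don't assume that washout restores innate immune signaling, metabolism or autophagy. When studying those processes, verify recovery or use a drug-free method.

Always give empty-vector controls identical drug exposure. In a new vascular cell type, start with the same recipe and check GFP-positive and attached cell numbers at 48 hours against a drug-free transfection. Sensitivity varies, so titrate the drug if needed.

When primary aortic endothelial cells express a plasmid poorly, keep 5 µM MRT67307 on them for the first 24 hours before reaching for more DNA.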